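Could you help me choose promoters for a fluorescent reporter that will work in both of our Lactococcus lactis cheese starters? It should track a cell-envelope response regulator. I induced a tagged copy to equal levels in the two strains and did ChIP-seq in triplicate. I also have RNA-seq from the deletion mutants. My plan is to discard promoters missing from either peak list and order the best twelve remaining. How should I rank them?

Hold the order, because that filter could discard good promoters. Your starters might differ around fivefold in regulator phosphorylation despite equal protein, and that can mask sites in either one.

First, repeat the replicated ChIP-seq in both starters at a low dose giving clean peaks and at four times that dose. Include untagged and uninduced cultures, and verify the protein increase by Western blot.

Second, measure the phosphorylated share in all four conditions as shifted over total Phos-tag signal. Keep extracts cold and unboiled, apart from a heated control.

Third, retain promoters passing the same cutoffs in each starter at either dose. Read their enrichments individually beside the phosphorylation values, with non-promoter peaks analyzed separately. Peak totals will not identify the more active strain.

Finally, favor candidates whose expression changes in both deletion mutants. Test those needing high induction at native regulator levels, since their weaker binding may be physiological.

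This approach rests on little evidence, and experience elsewhere is mixed. ChIP-seq in a kinase knockout of your more phosphorylated starter will show how your regulator behaves.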